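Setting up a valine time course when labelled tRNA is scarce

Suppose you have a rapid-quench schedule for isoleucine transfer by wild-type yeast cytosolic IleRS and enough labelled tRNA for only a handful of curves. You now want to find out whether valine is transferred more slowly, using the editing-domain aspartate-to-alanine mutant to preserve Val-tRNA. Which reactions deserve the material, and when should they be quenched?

Spend the first portion on isoleucine transfer by the mutant. That curve sets your timing and is the reference for valine.

The yeast mutant makes Ile-tRNA at a quarter to a third of the wild-type steady-state rate. This alone does not establish slower transfer, because a different step, probably product release, limits wild-type turnover. However, the equivalent mutation slows transfer roughly 3.5-fold in a eukaryote-like bacterial IleRS. If yours does likewise, the old schedule could end too early, and a comparison with wild type would blame valine for the mutation's effect.

Normal-looking valine charging is no reassurance. The yeast mutant accumulates Val-tRNA at least as fast as wild type at steady state, but wild type is destroying its own product.

**Procedure**

1. Incubate each protein at 20–30 μM with 5 mM isoleucine, 8 mM ATP and 0.008 units/μl inorganic pyrophosphatase for 5 min at 30 °C to form the adenylate.
2. In one session, mix each with limiting labelled tRNA from the same stock in the rapid-quench instrument. Obtain rate constants from single-exponential fits.
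3. Run the mutant again with twice as much enzyme. If it speeds up, continue upwards until the rate holds steady.
4. Choose the quench times as described below.
5. Load the mutant using 16 mM valine in place of isoleucine, measure transfer and compare it with the mutant's isoleucine rate. Expect similar values for this enzyme. Any statement about wild-type specificity is an extrapolation from them.

**Choosing quench times**

When the two proteins transfer isoleucine equally fast, retain the existing times, and do an active-site titration before explaining the lower turnover. When the saturated mutant lags, extend the course. Scaling by the ratio of the rates is a sensible first attempt, so a mutant half as fast would get doubled times.

Reserve tRNA for at least three isoleucine curves, and run valine last.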